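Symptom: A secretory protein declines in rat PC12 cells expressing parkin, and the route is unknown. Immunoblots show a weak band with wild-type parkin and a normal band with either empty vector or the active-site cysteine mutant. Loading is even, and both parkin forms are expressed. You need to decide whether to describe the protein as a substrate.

Action: Withhold that label, because the mutation can also abolish parkin's transcriptional repression. Put an N-terminal nuclear export signal on intact parkin, confirm nuclear depletion and compare it with wild type at matched abundance. Measure both transcript and protein. Recovery of both favors repression. Protein that stays low while its mRNA is at control levels favors degradation, which a half-life assay should confirm. This approach is only lightly tested and misses nuclear degradation. Check that the fusion remains active against a known substrate in your cells.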